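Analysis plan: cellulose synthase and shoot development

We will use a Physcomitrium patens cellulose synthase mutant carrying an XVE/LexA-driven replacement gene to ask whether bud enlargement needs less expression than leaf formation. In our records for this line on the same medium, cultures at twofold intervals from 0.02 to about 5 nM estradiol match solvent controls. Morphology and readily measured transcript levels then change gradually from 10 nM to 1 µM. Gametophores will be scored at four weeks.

The conventional choice is a half-logarithmic dose series, and we will use it: solvent alone and 3, 10, 30, 100, 300 and 1,000 nM β-estradiol.

Such spacing fails when a line passes through all its rescue states below 1 nM, where a doubling can change development and transcripts may be too scarce to quantify. Our records already cover that interval closely. This line does not respond there, and its response is spread over the two decades above 10 nM. Further subnanomolar plates would add nothing.

Solvent will be equal throughout, and wild type will receive every dose. Independently started cultures will be the replicates. A scorer unaware of treatment will record the proportion of buds that enlarge and the proportion that form leaves. We will plot both against log dose and report the lowest dose at which each consistently exceeds the solvent control.

Transgene abundance will be reported relative to the summed wild-type family transcripts. Outcomes first appearing at the same dose will be described as unresolved, and the thresholds will apply to this line only.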